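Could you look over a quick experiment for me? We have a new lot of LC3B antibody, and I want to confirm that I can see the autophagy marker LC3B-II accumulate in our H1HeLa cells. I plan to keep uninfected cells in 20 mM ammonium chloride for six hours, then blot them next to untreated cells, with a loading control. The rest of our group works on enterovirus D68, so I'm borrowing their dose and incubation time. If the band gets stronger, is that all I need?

Yes, a single continuous treatment will do this job.

Plate treated and untreated wells at the same density, change their medium together, and lyse them together at six hours. Load equal amounts of protein on a gel that separates LC3B-I from LC3B-II, then compare the LC3B-II bands after normalizing to your loading control. Ammonium chloride raises lysosomal pH and slows degradation of the marker, so you should see more of it in the treated lanes.

The time of addition does become a concern when your colleagues use this drug to ask about virus yield. In H1HeLa cells, 20 mM present from the end of adsorption leaves the final enterovirus D68 yield normal, whereas starting it at three hours sharply lowers titer. They therefore need a mid-growth addition before drawing a negative conclusion.

Your cells are uninfected, and you are looking for a positive effect without making any claim about viral growth. A stronger band answers your question directly. Run the blot as planned, and take the increase as your confirmation.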